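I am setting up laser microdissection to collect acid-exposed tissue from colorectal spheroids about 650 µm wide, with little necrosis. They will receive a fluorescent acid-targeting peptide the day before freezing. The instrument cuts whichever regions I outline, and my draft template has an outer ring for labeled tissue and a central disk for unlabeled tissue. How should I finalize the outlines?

Make the central disk your candidate acidic sample. Following 24 hours in 2 µM pH-low insertion peptide (pHLIP) variant 3, it should be much brighter than the edge, probably because retention overcomes slow penetration. Plot fluorescence against depth, find the minimum near 50-100 µm, and outline the bright region inside it. Exclude the moderately fluorescent outer ring, which suggests surface sticking. Before cutting, confirm on parallel spheroids that the non-inserting control K-pHLIP marks this ring but spares the disk, since support for these zones comes from a single cell line.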